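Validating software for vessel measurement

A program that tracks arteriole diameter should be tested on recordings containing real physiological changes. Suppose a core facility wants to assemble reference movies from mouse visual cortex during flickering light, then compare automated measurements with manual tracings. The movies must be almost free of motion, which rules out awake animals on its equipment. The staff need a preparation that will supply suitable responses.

A reference set is useful only if its vessels actually dilate. Sedation with chlorprothixene gives steady images and convincing wide-field calcium responses, yet it can flatten the arteriolar response almost entirely. Software and human tracers would then be compared largely on noise.

Collect the movies under roughly 1% isoflurane instead, with no chlorprothixene given beforehand. Resting vessels widen little at this dose, and evoked dilation is retained or strengthened, though delayed. Deeper anaesthesia, above about 1.5%, is reported to blunt it, probably because the vessels are already dilated.

After induction, allow the baseline to become constant. Make a few long recordings to find the delayed maximum and the recovery time, then set movie length accordingly. For each tracing method, average the repeats and express dilation as 100 × (peak − baseline) / baseline.

The chlorprothixene effect is only lightly documented, in auditory cortex, and laboratories do not all obtain the same results. Test the preparation locally by checking that manually traced responses to flicker plainly exceed the variation seen with a blank screen.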